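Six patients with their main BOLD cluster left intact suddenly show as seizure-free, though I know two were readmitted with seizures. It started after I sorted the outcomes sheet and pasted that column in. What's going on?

The pasted outcomes are almost certainly attached to the wrong patients. Sorting changed the row order, and pasting matched by position, so people inherited someone else's result. Treat the whole column as wrong, including the entries that look plausible.

Look up the two readmitted patients by ID in the outcomes sheet itself. If they're correct there, only the paste is misaligned. If they're wrong there too, you probably sorted one column without the IDs, and the source is scrambled as well. In that case, undo the sort or restore a copy from version history, because sorting again won't recover the pairings. Failing that, re-enter the outcomes from the clinical records.

Once the source is sound, bring the outcomes across by patient ID. In Excel, with IDs in column A and outcomes in column B of the source, use =XLOOKUP(A2, Outcomes!A:A, Outcomes!B:B, "MISSING"). Check for duplicate IDs and blank outcomes, since a blank can come back as 0 and be mistaken for a real code.

Then confirm all six against their notes and rerun anything calculated since the paste. If those two are listed as seizure-free even in the old copy, their entries probably predate the readmissions and need updating.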